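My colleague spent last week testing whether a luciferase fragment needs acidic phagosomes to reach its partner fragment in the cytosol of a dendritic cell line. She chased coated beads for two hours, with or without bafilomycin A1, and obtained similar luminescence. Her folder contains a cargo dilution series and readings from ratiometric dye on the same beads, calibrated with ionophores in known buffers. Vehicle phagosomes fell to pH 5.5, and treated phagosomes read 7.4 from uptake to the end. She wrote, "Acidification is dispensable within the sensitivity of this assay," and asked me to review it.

I agreed with her sentence. An unchanged result under bafilomycin becomes misleading when the drug only weakens acidification, since the remaining drop in pH may still release cargo. Had she supplied luminescence alone, I would have limited the claim to strong acidification and requested pH measurements and a parallel ammonium chloride treatment.

Her treated phagosomes, however, stayed at 7.4. That value was calibrated, came from the beads carrying the cargo, and covered the full two hours. The fall in the vehicle sample showed that the dye could report acidification in these cells. Cargo therefore reached the cytosol from compartments that had remained neutral, and there was no leftover acidity for a weak base to remove.

I told her to go ahead with the ordinary comparison of drug against vehicle, plot the pH traces beside it, and use her dilution series to state the smallest loss of delivery she could have seen. Reports on how completely bafilomycin works are mixed, so she should take the same pH readings if she moves to another line.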